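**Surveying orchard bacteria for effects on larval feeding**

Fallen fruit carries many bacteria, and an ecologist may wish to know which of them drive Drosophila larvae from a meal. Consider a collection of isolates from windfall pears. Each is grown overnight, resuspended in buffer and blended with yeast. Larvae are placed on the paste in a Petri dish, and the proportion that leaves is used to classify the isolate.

The medium in the dish can determine the classification. Water agar is tempting because it seems inert, yet on it even the repellent strain Erwinia carotovora Ecc15 fails to dislodge larvae. On LB agar, the same paste drives most away within a few hours. Stationary-phase cells apparently require fresh nutrients to generate aversive cues, and yeast paste does not meet that need.

Place 100 µL of each mixture on nutrient agar, allow it to stand for 30 minutes, and add at least 40 rinsed second instars. Follow them in darkness for 2.5 hours or more, using triplicate plates on three separate occasions. Pilot nominal densities from 5 to 40, calculated as suspension OD600 multiplied by suspension volume and divided by yeast volume. Ecc15 serves as the positive control, while clean yeast, heat-killed cells and harmless E. coli serve as negative controls on the same medium.

What holds for Ecc15 need not hold for a new isolate. Levilactobacillus brevis, for example, does not prompt rapid escape even on nutrient agar, and some bacteria elicit slower avoidance in other assays. Vary both medium and observation time, and state those conditions with every negative classification.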